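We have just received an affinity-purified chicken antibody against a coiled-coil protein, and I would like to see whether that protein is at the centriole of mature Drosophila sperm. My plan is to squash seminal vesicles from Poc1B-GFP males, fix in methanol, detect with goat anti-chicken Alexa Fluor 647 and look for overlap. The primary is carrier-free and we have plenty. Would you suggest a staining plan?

Leave out the goat anti-chicken. It recognizes IgY but is itself IgG, and most such secondaries tested label the centriolar region of these sperm unaided, partly overlapping genuine markers. Use an anti-IgY VHH nanobody if you can get one, or put the dye directly on your primary.

1. React the IgY at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour, then desalt. Prepare nonimmune IgY with a matching dye load.
2. Apply each at equal concentration to fixed, blocked squashes overnight at 4 °C.
3. Wash three times for five minutes in PBS containing 0.1% Triton X-100, then three times in PBS. Stain DNA and mount.
4. Image identically, choosing a dilution at which nonimmune IgY leaves the nuclear base dark in mature sperm. Earlier stages can give false reassurance.
5. Verify any signal with sperm lacking the protein or with a tagged version.

Expect a dimmer image without amplification. Direct labeling is an inference from limited evidence on secondaries, so the nonimmune slide is essential.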